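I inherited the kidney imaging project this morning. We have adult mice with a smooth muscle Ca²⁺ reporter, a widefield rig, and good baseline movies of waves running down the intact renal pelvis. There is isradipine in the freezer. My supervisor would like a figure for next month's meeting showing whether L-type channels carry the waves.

Suppose I add 1 µM isradipine and the waves vanish. I couldn't credit L-type channels, since it also inhibits T-type channels. Had the freezer held nicardipine, I might see normal frequency and spread at that dose and claim the opposite, overlooking Cav1.3, which is harder to block than Cav1.2.

So I need both drugs, plus TTA-A2 for selective T-type block and a time-matched vehicle, each on its own tissue. I'll pilot three mice per arm and climb tenfold from 1 nM to 10 µM, waiting ten minutes and filming five each time.

I'll score frequency and amplitude at both ends, express every wave's distance as a percentage of that movie's longest, and average by mouse. I should watch the wall too, since dark tissue may still twitch.

If both dihydropyridines work below 1 µM, I can argue for L-type dependence. If only isradipine does, my legend says "isradipine-sensitive". A TTA-A2 response would implicate T-type channels without proving isradipine acts there. These explanations are still hypotheses, and naming a subtype would take genetics.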